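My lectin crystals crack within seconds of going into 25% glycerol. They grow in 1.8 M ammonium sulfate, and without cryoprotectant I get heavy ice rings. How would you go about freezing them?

I'd switch to a salt cryoprotectant, since cracking that fast usually means osmotic shock, or glycerol making the protein more soluble. Try about 3 M sodium malonate at your growth pH, with a 10 to 30 second dip before plunging, going through 2 M first if necessary. Lithium sulfate at about 2 M is a good alternative, and the better choice if your lectin needs calcium or manganese, which malonate can chelate. Keep any metals and ligand in the solutions.

If the salts fail, go back to glycerol in 5% steps of about a minute each, adding it to the drop rather than moving the crystal. Keep the ammonium sulfate at 1.9 to 2.0 M throughout, because simply mixing glycerol into reservoir dilutes it to 1.35 M, which alone could explain the damage. Sucrose or trehalose at 25% is often gentler, though either may occupy the sugar site.

For crystals that tolerate no change of solution, drag them through Paratone or perfluoropolyether oil until the surrounding liquid is gone. You could also grow them with 5 to 10% glycerol to shorten the jump.

Freeze and shoot a loop of each solution before spending crystals, and work quickly, as these drops soon grow salt. Test one crystal at room temperature too, so you know what diffraction you're trying to preserve.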